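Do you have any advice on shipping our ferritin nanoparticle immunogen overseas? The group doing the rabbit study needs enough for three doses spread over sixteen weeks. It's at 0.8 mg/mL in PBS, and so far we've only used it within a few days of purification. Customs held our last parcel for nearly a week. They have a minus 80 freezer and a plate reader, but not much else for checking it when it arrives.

I'd ship frozen, single-use aliquots on dry ice, provided a trial freeze goes well.

1. Snap freeze samples with and without 5 to 10% sucrose, ideally also in HEPES or Tris saline, since PBS acidifies on freezing. Compare thawed and fresh material by size exclusion and antibody binding.
2. Check endotoxin, sterile filter and freeze one batch in the best buffer, covering all three doses plus spares. Keep some at home.
3. Use a courier that replenishes dry ice in customs, include a temperature logger and clear the paperwork beforehand.
4. Have them thaw a spare, spin it, measure protein and run an ELISA with a conformation-sensitive antibody you supply.

If freezing damages it, ship refrigerated batches before each dose, after confirming two weeks' stability.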